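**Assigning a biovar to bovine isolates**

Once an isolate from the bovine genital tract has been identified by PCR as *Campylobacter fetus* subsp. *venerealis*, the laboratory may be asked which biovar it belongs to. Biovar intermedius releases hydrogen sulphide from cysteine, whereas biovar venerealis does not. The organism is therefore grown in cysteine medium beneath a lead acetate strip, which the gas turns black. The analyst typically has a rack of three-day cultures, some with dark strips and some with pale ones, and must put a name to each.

Only the dark strips can be interpreted at this stage. Around 20% of intermedius isolates are still negative at 72 hours, and healthy growth does not exclude a late reaction.

Record pale strips as pending and continue microaerobic incubation at 37 °C to five days, which reveals most slow producers. Use a sealed container and an uninoculated control, since contamination can imitate a late positive. Blackening at either reading denotes intermedius.

Examine persistent negatives by L-cysteine transporter PCR, which may also replace the wait. Intermedius yields 714 bp and venerealis yields 310 bp. Where a pale strip accompanies the larger product, favour PCR and report both findings. Without PCR, a five-day negative is only presumptive biovar venerealis. Always state the method and incubation time.

Evidence for the five-day reading is limited, especially for true biovar venerealis, and does not cover other media or longer incubation. Laboratories should compare their own paired readings with PCR. Because both biovars cause disease, the infection itself is reported without waiting.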